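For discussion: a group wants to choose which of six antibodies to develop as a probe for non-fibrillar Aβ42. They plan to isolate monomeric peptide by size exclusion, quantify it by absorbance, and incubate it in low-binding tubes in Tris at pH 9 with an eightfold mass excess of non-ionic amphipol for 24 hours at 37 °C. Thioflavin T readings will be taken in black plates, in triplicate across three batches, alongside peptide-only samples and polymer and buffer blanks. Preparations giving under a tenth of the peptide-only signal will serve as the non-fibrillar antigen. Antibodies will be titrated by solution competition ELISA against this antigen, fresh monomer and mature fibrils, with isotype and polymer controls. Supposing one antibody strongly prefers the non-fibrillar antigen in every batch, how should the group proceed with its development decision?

The decision depends on what is in the antigen tube after 24 hours. Size exclusion gives a defined starting material, but the only later check is a lack of thioflavin T fluorescence. That result fits soluble oligomers, monomers bound to amphipol, amorphous aggregates, or fibrils whose dye sites are masked. The polymer could also sequester dye, which a blank would not reveal. Alkaline pH weakens the assay too, although the peptide-only comparison largely accounts for that.

Simple binding to amphipol is covered by the polymer control, and solution competition limits artifacts from coating each antigen onto plastic. Unequal peptide recovery matters more. Amphipol may keep peptide available while the monomer comparator adsorbs or aggregates, but fresh preparation and low-binding tubes make this an unlikely sole explanation for a strong preference.

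The larger risk is that the peptide becomes something peculiar to this preparation. With an eightfold mass excess of polymer, much of it may sit against hydrophobic side chains. An antibody could recognize a conformation imposed there, or a joint surface of peptide and polymer. It would then ignore polymer alone, free monomer and fibrils, giving exactly the proposed result in every batch. Warm alkaline incubation could also create some deamidated or oxidized peptide, another epitope that fresh monomer lacks. None of the listed controls separates these possibilities from recognition of natural non-fibrillar assemblies.

I would treat the antibody as a provisional lead and hold development spending for two checks. First, fractionate the finished antigen, locate both peptide and competing activity, and establish the peptide's assembly state by crosslinking or native mass spectrometry, since polymer inflates apparent size. Second, repeat the competition with independently characterized oligomers made without amphipol near neutral pH, matched for recovered peptide. Develop it if the preference carries over. I am fairly confident that the present result alone would support only a preference for amphipol-treated Aβ42, with a substantial risk of failure in biological samples.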